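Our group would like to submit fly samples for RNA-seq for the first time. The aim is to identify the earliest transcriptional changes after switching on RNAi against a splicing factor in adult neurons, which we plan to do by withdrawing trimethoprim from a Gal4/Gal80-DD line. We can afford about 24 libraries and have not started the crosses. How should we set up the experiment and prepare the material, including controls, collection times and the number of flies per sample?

I would sequence two genotypes at four times, with three replicates from independent crosses. Compare the RNAi with a control hairpin, such as mCherry RNAi, using the same driver and landing site. Treat both identically, so a genotype-by-time test separates knockdown from drug, temperature and age effects.

Rear the crosses on 1 mM trimethoprim at 18°C, allowing about three weeks. At 25°C, stabilized Gal80-DD only partly represses nSyb-Gal4, so your earliest changes could happen before time zero. Cooling reduces this leak, though drivers vary. At eclosion, move adults to plain food at 25°C, flipping again after a few hours to limit carryover.

First run a qPCR pilot on dissected brains over five days, because drug clearance delays knockdown. Check for leak by comparing genotypes for a known splicing target at time zero and climbing on day 1, since reporters, eclosion rates and whole-head qPCR can miss it. Follow the protein too if possible. Collect at zero, first detectable knockdown and two later times, provisionally 0, 24, 48 and 72 hours. If leak is substantial, consider Gal80ts.

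Use about 30 heads of one sex per sample, collected at the same time of day. Snap-freeze flies without anesthesia, vortex, sieve cold, and extract with TRIzol and DNase in mixed batches. Freeze spares. If the driver labels few neurons, use sorted cells instead.

Submit around 500 ng RNA for stranded poly(A) libraries, with 50 to 60 million 150-base read pairs each for splicing analysis. Choose rRNA depletion if unspliced transcripts matter most. Tell the facility that fly 28S rRNA naturally splits, making RIN scores misleading.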